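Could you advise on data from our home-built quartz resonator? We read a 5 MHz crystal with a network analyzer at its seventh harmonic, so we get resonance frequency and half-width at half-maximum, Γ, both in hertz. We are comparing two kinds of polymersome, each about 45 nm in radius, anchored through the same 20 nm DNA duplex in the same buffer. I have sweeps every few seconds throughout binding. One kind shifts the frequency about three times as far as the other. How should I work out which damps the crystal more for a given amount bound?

Fit both samples to ΔD = a|Δf|^0.85 and compare their values of a. Your bandwidth supplies the dissipation through ΔD = 2ΔΓ/f, where f is 35 MHz and ΔΓ is the undivided shift at that harmonic.

It is tempting to use ΔΓ/|Δf|, but your readout senses the same physics as a ring-down instrument. Tethered spheres affect one another through the fluid even at sparse coverage. Frequency follows the number bound, whereas bandwidth follows roughly its 0.85 power. Tripling the load thus lowers the ratio by about 15% on its own. Projecting it linearly to zero is appropriate for directly adsorbed particles, but yours will offer no plateau to project to.

Work through the data in this order:

1. Reference frequency and Γ to the sweeps immediately before polymersome binding, since any offset warps the fit.
2. Convert ΔΓ to ΔD in units of 10⁻⁶. Decide whether to divide Δf by seven, and do the same everywhere.
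3. Retain sweeps from the point where both shifts stand well clear of noise and drift until saturation. Bin them so that saturated sweeps do not swamp the others.
4. Find the slope β of ln ΔD against ln |Δf| for each run. Your size, gap and frequency are in the best-supported range, though coverage should also be around 0.03–0.5.
5. Use β = 0.85 for both kinds unless they agree on something else, and obtain ln a by averaging ln ΔD − β ln |Δf| across bins.
6. Verify that ΔD/|Δf|^β stays constant and that a survives restricting both samples to their overlap. With unequal exponents, abandon the prefactors and compare ΔD at an identical |Δf|.
7. State a together with β, units, normalization and range.

The kind with higher a damps more at a given frequency shift. Treat this as a comparative index, since changing the size, duplex length or liquid would also change it.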